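At first glance I would have blamed the drug. Cells full of the receptor P2Y1 show no extra recruitment of its partner, arrestin, when stimulated. But some receptors are spontaneously active, and with enough copies they have already recruited arrestin. Lowering receptor expression uncovers the response. What I take from this reading is that abundance can turn a resting state into something resembling an active one.

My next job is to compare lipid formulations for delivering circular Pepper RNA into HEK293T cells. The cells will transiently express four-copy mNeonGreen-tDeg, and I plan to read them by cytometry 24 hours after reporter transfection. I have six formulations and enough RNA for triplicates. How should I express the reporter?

I will again be measuring a rise above a baseline that depends on how much sensor the cells make. When the sensor is too plentiful, the baseline climbs and squeezes every difference. My reporter corresponds to the receptor, and Pepper to the drug, so I could discard a formulation that delivers perfectly well. The mechanisms differ, though. Unprotected tDeg should be degraded, and its background probably comes from synthesis exceeding removal.

It stays dark and responsive only over a limited range of expression. I couldn't have guessed that EFS, supposedly moderate, lies above that range in these cells. With expressed circular Pepper it gives roughly twofold activation over a bright control, against tenfold for UbC and sixfold for the weaker miniCMV. I'll build the last two and test each with and without a Pepper plasmid at 24 hours. Delivered RNA may give different ratios, so I'll confirm a usable signal and nearly dark RNA-free wells before comparing formulations.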